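**Washes before restimulation**

A hasty reader takes the lag in recombinant human UDP-glucose dehydrogenase for a property of the enzyme. It comes from a bacterial metabolite that holds the protein inactive and survives salt washes, dialysis and gel filtration. An alkaline borate wash removes it.

Likewise, a purified solute binding protein may show no rise in melting temperature with its true ligand, probably because it already carries some from its host. Repeated dialysis can restore the response. In both cases, routine cleaning is mistaken for proof of an empty site.

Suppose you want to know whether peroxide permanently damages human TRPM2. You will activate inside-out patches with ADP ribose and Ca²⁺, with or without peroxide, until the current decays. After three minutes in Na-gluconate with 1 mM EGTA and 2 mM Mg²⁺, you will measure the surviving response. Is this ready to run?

The readout depends on a wash emptying a binding site, and tight sites stay filled at concentrations that seem negligible. Here the inactivated channel corresponds to the purified protein, and Ca²⁺ to its unwanted passenger. Human TRPM2 doesn't recover in EGTA, probably because the remaining nanomolar Ca²⁺ traps it. Both groups would look destroyed, concealing any damage from peroxide. Unlike fresh dialysis buffer, each change of wash brings more of the ligand, so change its composition first.

1. Prepare 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, adjusted to pH 7.1 with NaOH, for a calculated free Ca²⁺ in the low picomolar range.
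2. Omit Mg²⁺ and ADP ribose. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP in all bath solutions.
3. Find a suitable wash time in untreated patches, using a few 1–2 s pulses.
4. Judge peroxide against that control recovery, which will be only partial.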